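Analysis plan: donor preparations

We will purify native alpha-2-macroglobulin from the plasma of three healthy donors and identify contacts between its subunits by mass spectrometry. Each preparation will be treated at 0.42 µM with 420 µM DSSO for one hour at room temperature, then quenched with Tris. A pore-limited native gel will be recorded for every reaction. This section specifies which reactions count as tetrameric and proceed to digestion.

Native gel bands record what stays together through electrophoresis, which may differ from what predominates in solution. After DSSO, this protein runs partly as dimers but elutes from a size-exclusion column as a tetramer. It remains unresolved whether any of those dimers exist before loading.

Dimer bands will therefore exclude no donor. Each reaction and its concentration-matched, solvent-only control will be separated on Sephacryl S-300 HR. Where the control is intact, we will reject reactions yielding too little tetramer and digest the shoulder-free tetramer peak from all others.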